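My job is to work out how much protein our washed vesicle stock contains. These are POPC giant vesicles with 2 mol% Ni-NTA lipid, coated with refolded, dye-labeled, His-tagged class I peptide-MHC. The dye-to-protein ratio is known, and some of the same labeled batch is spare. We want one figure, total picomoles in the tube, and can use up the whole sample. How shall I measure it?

Uncertain labeling would normally bother me, but the ratio is known and I can calibrate against the same batch. I do notice that identically coated membranes will touch. Proteins confined like that can gather at the junctions, probably as weak attractions cooperate, and this kind of MHC can do so without a receptor. If I were interpreting bright contacts, I'd need its self-binding baseline first.

But that misleads only when the answer depends on where the protein sits. Moving molecules into a patch neither adds any to the tube nor removes any, and I want only the total. An ordinary bulk assay will do. I'll dissolve the sample in detergent, read its fluorescence against dilutions of the spare protein in the same detergent and buffer, subtract a lipid-only blank, and multiply concentration by volume.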